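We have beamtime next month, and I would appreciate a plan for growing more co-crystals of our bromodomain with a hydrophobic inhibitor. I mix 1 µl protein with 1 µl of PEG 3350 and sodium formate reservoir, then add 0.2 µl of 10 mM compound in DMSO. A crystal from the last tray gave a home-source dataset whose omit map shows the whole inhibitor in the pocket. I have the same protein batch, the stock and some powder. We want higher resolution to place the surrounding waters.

Carry on with your DMSO stock. A change of solvent is worth trying when a hydrophobic compound comes out of solution on dilution into the drop and the precipitate prevents crystal growth. Your omit map shows that these drops already grow the complex, so there is nothing to rescue, and new additives could disturb a working condition.

Thaw the stock fully and check that it is clear. Set replicate drops with the same protein batch, volumes, order of addition and temperature, keeping the starting inhibitor concentration at about 0.9 mM. Include a narrow range of PEG concentrations around your present value to give yourself a choice of large single crystals, and start soon enough to repeat a tray.

When harvesting, use the handling that worked before and include inhibitor in any cryoprotectant so that it does not wash out. Cool several crystals, screen them at the beamline and collect from the best. Check the ligand in a fresh omit map from that dataset, then build the waters.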